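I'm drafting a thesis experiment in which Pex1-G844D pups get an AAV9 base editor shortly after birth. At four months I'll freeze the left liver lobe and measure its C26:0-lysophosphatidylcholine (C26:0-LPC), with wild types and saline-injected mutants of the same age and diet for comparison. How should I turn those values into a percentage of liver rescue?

A quick calculation would give you roughly zero rescue for a liver that has largely recovered. After this treatment, liver C26:0-LPC holds at the untreated level for months, as it does in plasma, while histology and total liver C26:0 become nearly normal.

Measure total C26:0 and phytanic acid in that lobe. For each, use group means to calculate 100 × (saline − treated) / (saline − wild type). Save tissue for allele sequencing and fat staining too. Show the LPC separately, and base your conclusion on those percentages, the editing and the sections.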